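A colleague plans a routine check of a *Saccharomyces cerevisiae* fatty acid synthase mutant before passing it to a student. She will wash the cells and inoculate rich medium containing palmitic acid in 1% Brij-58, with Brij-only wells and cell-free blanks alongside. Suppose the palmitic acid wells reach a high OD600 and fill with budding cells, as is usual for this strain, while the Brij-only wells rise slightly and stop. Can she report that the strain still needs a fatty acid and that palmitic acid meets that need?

Compare the palmitic acid wells with the Brij-only wells, after subtracting the matching blank from each. The difference shows how much growth depends on the fatty acid. Here it would be large, and the budding cells would confirm that the turbidity is more than aggregated palmitic acid. The small rise with Brij alone may come from lipid carried over with the inoculum.

A reviewer has reason to question Brij-58 when lipid-starved *Malassezia* is tested in minimal medium. Those cells can fail to grow on usable fatty acids supplied in it, for reasons that are unknown. Such an assay should start with 1 mM fatty acid in 1% Tergitol NP-40 and a carrier-only control.

Her cells, however, are a *Saccharomyces* synthase mutant in rich medium, where Brij-58 already gives strong growth that depends on the added acid. There is no missing growth to explain, so changing detergent would add nothing to this check. With these readings, she should keep her protocol and report that the strain requires a fatty acid and grows on palmitic acid.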